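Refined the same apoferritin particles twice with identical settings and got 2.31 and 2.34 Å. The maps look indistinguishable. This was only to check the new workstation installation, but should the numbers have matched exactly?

They needn't match, and a 0.03 Å difference with indistinguishable maps is normal. The variation has a few ordinary sources:

- Unless the random seed is fixed, half-set assignments and particle ordering can differ.
- GPU calculations sum numbers in varying order, so rounding differences accumulate even with a fixed seed.
- The FSC is sampled in discrete shells, so a tiny change can move the 0.143 crossing by a shell or two.

I'd call the installation good. Save the FSC curves, run time, and software and driver versions as a baseline for your next upgrade.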